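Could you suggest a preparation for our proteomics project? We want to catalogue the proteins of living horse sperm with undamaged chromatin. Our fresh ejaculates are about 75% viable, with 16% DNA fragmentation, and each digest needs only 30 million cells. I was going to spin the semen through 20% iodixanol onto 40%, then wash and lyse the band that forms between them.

Add a 30% step, or your catalogue will include proteins from dead and fragmented sperm, which also stop on 40%. At 30% (1.163 g/ml), most intact cells rise while damaged ones sink.

1. Combine equal volumes of extended semen and 60% iodixanol.
2. Stack 2 ml each of 40%, this mixture and 20%, from the bottom up.
3. Run for 20 minutes at 1,000 × g.
4. Harvest where 20% meets 30%, expecting roughly half your cells.

The supporting evidence is limited, so confirm that fraction's viability and DNA integrity before lysis.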